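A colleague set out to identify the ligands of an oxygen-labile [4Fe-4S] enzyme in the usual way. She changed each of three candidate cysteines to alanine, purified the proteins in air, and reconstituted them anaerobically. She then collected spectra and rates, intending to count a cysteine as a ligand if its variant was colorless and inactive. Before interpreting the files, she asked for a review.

Her rule could reject all three true ligands. Reconstitution supplies excess iron and sulfide, which probably refill a weakened site. A protein missing one ligand can then look like wild type and keep around two-thirds of its activity.

The most useful missing measurement is the spectrum straight after purification, when the same variant might show only half the normal cluster signal. She should repeat the preparations with equal air exposure and calculate (variant A410/A280)/(wild-type A410/A280). She should then reconstitute identically, desalt, and compare again at matched concentrations.

She also needs the three doubles and the triple, with the reconstituted triple serving as her candidate negative control. Assayed at equal loading in the linear range, a stepwise decline across this series would support ligation, provided the proteins remain folded. Iron and sulfide analysis and EPR should confirm the cluster type.

Such tolerance is documented in few proteins, and many enzymes fail after one substitution. Her two sets of spectra and the assays will show how hers behaves.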